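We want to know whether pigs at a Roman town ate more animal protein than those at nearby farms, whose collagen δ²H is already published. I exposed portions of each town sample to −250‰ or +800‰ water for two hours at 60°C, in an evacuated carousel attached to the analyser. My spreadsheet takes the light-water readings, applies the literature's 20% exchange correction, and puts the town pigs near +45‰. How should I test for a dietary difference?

Redo the correction first. Online equilibration like yours exchanges about 6% of collagen hydrogen, whereas 20% comes mostly from offline work, possibly inflated by re-adsorbed moisture. Your values could be about 44‰ too high, mimicking a meatier diet.

Laboratories' results are mixed, so check every pair using f = aliquot difference / (1050α), stating your fractionation factor α. Expect differences near 60–65‰. Recalculate δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), with δexchangeable = α(δwater + 1000) − 1000. Compare diets only after checking how the farm samples were equilibrated and corrected.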